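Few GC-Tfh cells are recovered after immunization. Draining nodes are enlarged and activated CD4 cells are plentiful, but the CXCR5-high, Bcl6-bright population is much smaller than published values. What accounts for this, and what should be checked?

Harvest timing is the likeliest explanation, since priming has evidently worked and GC-Tfh cells mature later. Before germinal centers form, even CXCR5hi PD-1hi cells may carry only intermediate Bcl6. Stain Fas+ GL7+ B cells in the same nodes, with Peyer's patches as a positive control, to separate the possibilities.

1. Scarce germinal centers with good control staining suggest mistimed sampling. Compare days 7, 10 and 14. The Bcl6 pattern varies between models, so check whether its intensity in the high gate rises above that of CXCR5-intermediate cells.
2. Poor Peyer's patch staining indicates a detection problem. Use fresh, mechanically dissociated cells, stain CXCR5 before fixation with a bright or biotinylated antibody, and stain Bcl6 overnight in Foxp3 buffer.
3. Germinal centers that stay small throughout implicate the immunization. Try a proven control, such as 50 µg NP-KLH in alum, then adjust dose or adjuvant.

If germinal centers and staining look healthy, check the published denominator, because transferred transgenic cells give far higher percentages than total CD4 cells.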